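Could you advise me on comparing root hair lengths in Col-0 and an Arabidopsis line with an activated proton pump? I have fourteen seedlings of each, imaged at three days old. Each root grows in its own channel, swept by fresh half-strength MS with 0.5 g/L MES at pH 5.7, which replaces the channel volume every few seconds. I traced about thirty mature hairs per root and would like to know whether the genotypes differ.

Average the hairs within each seedling, then compare the two sets of fourteen means directly. Hairs on one root are related observations, and counting them separately would overstate your precision.

With activated pumps, there is sometimes reason to distrust this comparison. On agar or in still liquid, exported protons accumulate and overwhelm 0.5 g/L MES. The acid shortens hairs and can reverse the genotype ranking, which is why such experiments need a parallel set at 10 mM MES. Your channels, however, receive new medium every few seconds. Released acid is carried away and both genotypes are bathed in the same solution, so you do not need that extra set.

Confirm that you traced fully grown hairs in the same region of every root. Plot the seedling means, run Welch's t-test, and report mutant minus Col-0 with a 95% confidence interval. If the seedlings came from several runs, use a linear model with run as a block. You can read the result as the genotype difference under perfusion at pH 5.7.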